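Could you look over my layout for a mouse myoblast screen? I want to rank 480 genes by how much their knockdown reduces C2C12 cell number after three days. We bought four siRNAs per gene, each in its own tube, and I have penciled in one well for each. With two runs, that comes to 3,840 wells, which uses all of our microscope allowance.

Combine each gene's four siRNAs equally in one well, at 20 nM total, and average two independent runs. That takes 960 wells and should rank genes about as reproducibly as averaging separate wells, possibly because mixing dilutes each sequence's off-target effects. Your layout leaves nothing for confirmation. Spend the savings on new sequences against the leaders, since off-target hits survive repetition.

Labs disagree about pooling, so try some genes both ways with equal replication. Keep pools unless singles agree clearly better with averaged scores from another vendor's siRNAs.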